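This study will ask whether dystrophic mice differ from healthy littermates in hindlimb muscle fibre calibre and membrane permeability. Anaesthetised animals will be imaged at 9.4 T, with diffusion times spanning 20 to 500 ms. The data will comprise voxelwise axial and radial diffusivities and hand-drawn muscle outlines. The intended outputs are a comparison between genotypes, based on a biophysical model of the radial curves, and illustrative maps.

We will compare fibre diameter under several choices of free diffusivity (D0) and accept only a ranking common to them all. Simply substituting axial diffusivity (AD) for D0 in the random permeable barrier model is insufficient. A value above the truth yields thinner, more permeable fibres, and one below it yields thicker, less permeable ones. The mismatch need not be equal between genotypes. Anatomically reasonable results will not count as validation, since random draws of reasonable parameters produce them as well.

**Calibration.** Radial diffusivity will be averaged within each outline and fitted by least squares for D0, membrane time scale τ and density parameter ζ. Diameter will be calculated as 2√(D0·τ)/ζ. We will express D0 as a fraction of AD, averaging AD over times above 50 ms.

**Reference values.** A fraction of about 0.9 and τ limits of 350–750 ms come from healthy human legs on a single scanner, and are unproven for mice, dystrophy or this protocol. We will compare them with cohort averages, because single τ estimates are highly variable, and first attempt recalibration if they differ.

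**Maps.** Voxels will be matched to precomputed curves with D0 set to our fraction of AD. We will also confine τ, which otherwise runs toward its upper bound. Maps will serve as illustrations, since these constraints smooth them while leaving most diameter bias in place.

**Sensitivity.** Regional curves will be refitted with D0 at AD, at the calibrated fraction and at a lower fraction. The genotype difference from each will be tabulated beside that from the free fits.

**Permeability.** The quantity √(D0/(4τ)) will not be offered as evidence of membrane damage, even if it agrees with expectations for dystrophy. It chiefly follows D0 when τ is confined and is poorly estimated when τ is free.

**Reporting.** If the diameter difference has one sign throughout, we will state that direction and how its magnitude depends on D0. Any reversal will be reported as inconclusive.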